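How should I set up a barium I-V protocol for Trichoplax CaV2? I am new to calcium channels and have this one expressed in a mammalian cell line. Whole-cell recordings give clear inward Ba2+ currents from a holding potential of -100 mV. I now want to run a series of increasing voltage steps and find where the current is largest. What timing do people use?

Most people would use plain steps and lengthen the rests if the current faded. That fails here, because this channel's Ba2+ current shrinks with successive pulses even after 60 s at -100 mV. Your later steps would read too small, probably pulling the peak negative.

Instead, put 50 ms at -200 mV immediately before every test step, which stops the decline. Start with 200 ms test steps, 30 s apart. Confirm that repeated steps to +10 mV now give equal peaks, and keep an eye on leak, since such negative voltages strain seals.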